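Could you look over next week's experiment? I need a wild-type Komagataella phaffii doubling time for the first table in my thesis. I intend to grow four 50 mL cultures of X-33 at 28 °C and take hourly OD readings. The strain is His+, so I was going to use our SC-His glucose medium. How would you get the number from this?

I would change the medium and add a strain. Despite being His+, X-33 grows more slowly in SC lacking histidine, so you risk reporting too long a doubling time. It also carries over 70 mutations absent from its ancestor, Y-11430.

Grow replicates of both strains with and without histidine to see the effect in your hands. For each culture, divide ln(2) by the exponential slope of ln(OD) against time, keeping lag separate. Put Y-11430 in the table as the lineage's wild type, and list supplemented X-33 under its own name.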